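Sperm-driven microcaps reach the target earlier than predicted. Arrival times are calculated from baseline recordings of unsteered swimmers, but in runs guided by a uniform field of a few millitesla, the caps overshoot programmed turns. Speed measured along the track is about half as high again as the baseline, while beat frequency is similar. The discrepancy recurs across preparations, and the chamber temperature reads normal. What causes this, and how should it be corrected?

Most likely, the steering field itself makes the caps travel farther per beat, which can account for a gain of this size. An unsteered cap yaws from side to side with the beat, whereas magnetic torque restrains it. Reduced wobble alone adds little speed, so the flagellum probably responds by changing its waveform, though that mechanism is uncertain. A uniform field supplies no pulling force, but your baseline no longer describes the guided swimmer.

1. Record the same 10 or so swimmers with the field off, on and off again. An immediate, reversible increase in distance per beat (speed divided by frequency) supports this explanation, even if the wobble barely changes.

2. Check the tracking, using identical frame rates and smoothing, ideally about 500 frames per second averaged over 0.1 seconds. Coarse sampling cuts the corners of wobbly or helical paths and underestimates speed. If the gap shrinks, tracking accounts for that part.

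3. Exclude a gradient by watching caps without sperm at several positions. If they drift with the field on, recenter the chamber and check the coils. If nonmagnetic beads drift too, seal the chamber against flow.

Then recalibrate using straight, guided runs at the working field strength for each preparation and cap design, measuring progress along the commanded direction, since guided paths can be helical. Until then, divide predicted travel times by 1.5.

If overshoot remains, measure the reorientation time after a 90° field step and command turns earlier to allow for it. The most robust option is to trigger turns from live position, which also handles differences between cells.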